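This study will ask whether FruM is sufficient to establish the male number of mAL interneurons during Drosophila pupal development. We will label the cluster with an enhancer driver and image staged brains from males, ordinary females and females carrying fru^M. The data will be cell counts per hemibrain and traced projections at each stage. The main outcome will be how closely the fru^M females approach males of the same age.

Females carrying fru^M will be analyzed as two groups, fru^M/fru^4-40 and fru^M/+, with the deficiency group providing the sufficiency test. In adult Tk-GAL4 neurons, the former has the full male set and the latter an incomplete one, for unknown reasons. Whether this applies to pupal mAL cells is open, so relying on fru^M/+ alone could understate FruM's effect.

The deficiency will be bred into the reporter stock. Controls will be females lacking fru^M and +/+, +/fru^4-40 and fru^M/fru^4-40 males. All groups will share labeling tools located outside fru. We exclude fru^FLP because it behaves as a hypomorph, although that rests solely on male Tk-GAL4 counts.

Cells will be identified by position and projections. Counts will be compared within each stage, and projection volumes after registration to a common template. We will draw no conclusions about behavior.

Should both female groups reach male counts, we will accept fru^M/+ for cell number. Should neither, we will regard neither as fully transformed and examine labeling and doublesex dependence. Should only fru^M/+ fall short, we will proceed with fru^M/fru^4-40.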